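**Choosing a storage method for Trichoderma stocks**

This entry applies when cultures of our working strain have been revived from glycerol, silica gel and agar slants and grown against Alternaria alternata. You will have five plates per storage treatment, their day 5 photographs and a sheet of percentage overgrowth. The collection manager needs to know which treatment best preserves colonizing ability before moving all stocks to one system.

Base the recommendation on Trichoderma DNA per colony. A weakened culture could cover the usual area while growing more thinly or penetrating less beneath the host, so photographs could endorse the wrong storage method.

1. Record sporulation, because spores add DNA.
2. Harvest the entire Alternaria colony, including overgrowth and the layer touching the agar, but nothing beyond its edge. Plugs and shallow scrapes can miss uneven or buried invasion.
3. Weigh, freeze and homogenize each harvest, then extract a weighed portion, so that it represents the whole.
4. Run absolute qPCR with Trichoderma-specific primers and tenfold standards. Include Alternaria-only DNA and diluted extracts to reveal cross-reaction and inhibition.
5. Calculate copies per reaction × dilution factor × (elution volume/template volume) × (harvest mass/extracted mass). Unlike a DNA percentage, this total does not rise merely because the host declines.
6. Compare log10 totals across treatments, using plates as replicates because repeat wells share one harvest. Favour the treatment retaining the most colonization, provided its lead is clear against plate variation.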